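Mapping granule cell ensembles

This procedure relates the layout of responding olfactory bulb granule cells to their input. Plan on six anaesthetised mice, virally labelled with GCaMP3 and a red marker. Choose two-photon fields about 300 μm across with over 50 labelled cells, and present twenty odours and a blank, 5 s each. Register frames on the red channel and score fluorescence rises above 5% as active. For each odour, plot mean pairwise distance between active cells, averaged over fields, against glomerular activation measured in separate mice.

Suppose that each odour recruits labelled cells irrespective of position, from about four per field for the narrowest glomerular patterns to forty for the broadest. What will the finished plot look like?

I'll start with what recruitment irrespective of position implies: the active cells are a random subset of the labelled cells in each field. Four cells give me six pairs, while forty give me 780.

My first worry is that so few pairs might pull the mean distance down and make sparse ensembles look clustered. Four cells do usually span less territory than forty. But any pair I pick is a random pair from the same labelled population, so its expected separation doesn't depend on how many other cells responded. Averaging six such distances or 780 gives the same expectation. Nearest-neighbour distance and maximum spread would depend on the count, but the bias in mean pairwise distance is zero.

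What the count does change is precision. For cells spread evenly over a 300 μm square, the mean separation is about 0.52 times the side, or 156 μm. I'd roughly estimate a standard deviation per field of 35 to 40 μm with four cells and under 10 μm with forty, both reduced by averaging over fields.

I also wonder about fields where a narrow odour happens to activate one cell or none. Entering those as zero would create a false dip, but they contain no pairs and their distance is undefined. Leaving them out introduces no clustering, because the cells in the remaining fields are still randomly chosen.

So I expect a flat plot, at roughly 150 to 160 μm for evenly labelled square fields, with more scatter at the narrow end and no systematic trend with glomerular activation. Its exact height will be the mean pairwise distance among all labelled cells in those fields. Broader input will recruit more granule cells without changing their average separation.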